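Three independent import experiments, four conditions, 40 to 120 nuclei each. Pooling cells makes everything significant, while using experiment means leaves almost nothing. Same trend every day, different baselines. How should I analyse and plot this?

Use the experiment means, but analyse them with day as a blocking factor. Your n is three, so pooling nuclei exaggerates the evidence, while an unpaired test on means lets baseline differences swamp a consistent effect.

- Calculate the background-subtracted nuclear intensity for each nucleus, then take the mean or median for each condition on each day, giving twelve values.
- Log-transform those values, since day effects are usually multiplicative.
- Fit a two-way ANOVA with condition and day, without an interaction. In Prism, repeated-measures one-way ANOVA assuming sphericity is equivalent.
- Test only your planned comparisons, using Dunnett's correction against one control or Holm's for selected pairs. Report fold changes with 95% confidence intervals.

Avoid setting each day's control to one and running an ordinary ANOVA, because the control then has no variance. A mixed model on individual nuclei also works, provided it includes random effects for day and day by condition, but will give much the same answer.

Show the data as a SuperPlot, with nuclei as faint dots coloured by day and experiment means as large symbols joined across conditions. On a log axis, consistent fold changes appear as parallel lines.

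If the intervals remain wide, use this variance to plan a fixed number of further experiments. Extra days will help far more than extra nuclei.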